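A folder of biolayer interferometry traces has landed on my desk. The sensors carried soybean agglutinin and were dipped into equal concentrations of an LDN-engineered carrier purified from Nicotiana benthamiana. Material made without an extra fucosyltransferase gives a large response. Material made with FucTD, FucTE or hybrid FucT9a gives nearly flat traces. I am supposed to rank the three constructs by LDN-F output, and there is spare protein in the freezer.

I cannot rank them from these traces. The sensor reports accessible GalNAc, so it stays flat whether fucose has masked that sugar or the antenna lacks it altogether. Better curve fitting will not separate those cases.

I expect mostly LDN-F from the two schistosome enzymes, and less from FucT9a, with a sizable amount of fucosylated terminal GlcNAc. The basis for that is only one carrier in this host, so I need to measure ours.

First I will probe all four samples with anti-LDN-F. Next I will prepare anthranilic acid-labeled glycans after PNGase A release and take negative-mode spectra with and without a combined β-N-acetylglucosaminidase and β-N-acetylhexosaminidase digest. The sample without added fucosyltransferase should be stripped of antennae.

The crucial distinction is between two survivors. On cores with xylose and fucose, 1860 is single LDN-F, whereas 1657 lacks GalNAc and must be tallied separately. I will count 1714 as LDN-F without core fucose only if it resists digestion.

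My ranking will use summed LDN-F intensity over total glycan intensity after digestion, marked as semiquantitative and checked against the blot.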